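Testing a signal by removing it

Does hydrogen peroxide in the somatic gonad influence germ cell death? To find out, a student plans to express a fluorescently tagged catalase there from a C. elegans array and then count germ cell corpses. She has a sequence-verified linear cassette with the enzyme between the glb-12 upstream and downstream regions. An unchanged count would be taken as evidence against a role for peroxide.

The natural first attempt is to inject the cassette with only a marker. However, glb-12 flanks require the gene's native introns for somatic gonad expression, and synthetic introns cannot stand in. An unchanged count might merely mean absent catalase.

No recloning is needed. Supplement the marker and cassette (25 ng/µL) with three short, purified genomic PCR products, each at 2–6 ng/µL, covering intron 1, introns 2–3, and intron 4. The gain is unquantified, so confirm tagged enzyme in the somatic gonad across several lines before interpreting corpse counts.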